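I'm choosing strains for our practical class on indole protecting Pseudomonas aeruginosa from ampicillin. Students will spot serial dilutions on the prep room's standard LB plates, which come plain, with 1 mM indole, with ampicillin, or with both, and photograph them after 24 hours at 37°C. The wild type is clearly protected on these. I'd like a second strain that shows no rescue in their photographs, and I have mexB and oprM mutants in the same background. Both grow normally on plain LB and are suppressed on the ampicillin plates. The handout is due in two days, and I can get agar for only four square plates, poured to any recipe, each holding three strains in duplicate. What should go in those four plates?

The students will photograph visible growth after 24 hours on the prep room's plates. The wild type already shows protection there, and both mutants grow on plain LB and are suppressed by ampicillin. What remains unknown is how each mutant looks when indole is present.

An empty spot on the combined plate could have several causes. The mutant might need MexAB-OprM for protection, or it might be so sensitive to ampicillin that real protection still leaves it unable to grow. Separating those explanations would require lower ampicillin doses matched to each strain. However, the aim is a strain showing no rescue under the class conditions, and either explanation delivers that photograph. A titration would spend the four plates on recipes that the students will never use.

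Indole toxicity matters more, because an efflux mutant might tolerate 1 mM poorly. It would then look unrescued while also failing on the students' indole control, making a confusing demonstration. The indole-only plate reveals this directly. Losing OprM affects several pumps, so that mutant seems somewhat more likely to have additional sensitivities, though I cannot choose on that basis alone.

A thin inoculum could also imitate failed rescue, but the plain plate will expose it. Dense spots can leave a haze or survive through shared β-lactamase, so the comparison should rest on the dilution series. Wild type on every plate will show whether the indole and ampicillin are working.

I would pour the four standard recipes, namely plain, 1 mM indole, ampicillin at the class concentration, and both, with wild type, mexB and oprM in duplicate on each. After photographing at 24 hours and 37°C, I would choose the mutant that grows well on indole alone and gains nothing from indole on ampicillin, taking mexB if they tie. My one precaution is to write "no rescue under these conditions" in the handout, without claiming that the pump mediates protection. I am confident that this is the right test, and fairly hopeful that at least one mutant will qualify.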